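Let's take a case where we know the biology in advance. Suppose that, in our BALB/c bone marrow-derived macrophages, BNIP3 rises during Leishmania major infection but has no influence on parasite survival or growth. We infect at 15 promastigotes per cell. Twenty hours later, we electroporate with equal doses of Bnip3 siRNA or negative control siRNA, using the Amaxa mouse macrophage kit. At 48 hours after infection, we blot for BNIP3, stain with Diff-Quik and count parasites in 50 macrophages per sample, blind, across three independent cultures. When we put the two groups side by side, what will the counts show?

A Diff-Quik count responds to recognizable amastigotes, each with a nucleus and kinetoplast, inside the macrophages that remain on the slide. It does not respond to BNIP3 itself. With no effect on parasite survival or growth, a difference would have to come from unequal uptake or unequal loss of infected cells.

Uptake is an unlikely source, because the siRNA arrives twenty hours after infection, when most phagocytosis is over. Electroporation could kill some macrophages or parasites, and introduced RNA could stimulate antimicrobial responses, but both groups receive the same pulse and RNA dose. A false difference would require the Bnip3 siRNA specifically to activate macrophages or remove heavily infected ones within 28 hours, and nothing given suggests either. Shared damage could lower both counts, although a starting ratio of 15 parasites per cell should leave plenty to score.

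The two groups should therefore show about the same number of parasites per macrophage, with ordinary scatter and no consistent direction across the three cultures. If the knockdown works, the blot will show less BNIP3 in the Bnip3 siRNA group while its parasite burden matches the control, correctly reflecting the assumed biology.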